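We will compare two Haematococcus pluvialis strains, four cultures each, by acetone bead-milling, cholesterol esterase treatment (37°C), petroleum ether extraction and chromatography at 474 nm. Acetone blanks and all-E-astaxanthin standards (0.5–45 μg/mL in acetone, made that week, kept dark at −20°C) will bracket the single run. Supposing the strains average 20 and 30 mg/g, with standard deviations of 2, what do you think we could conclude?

The detector responds to anything absorbing at 474 nm, so I first ask what else these algae could contribute. Lutein, canthaxanthin, β-carotene and chlorophyll b all absorb there, but a suitable carotenoid separation resolves them from all-E-astaxanthin. With no astaxanthin present, I would see those other peaks and essentially nothing at the standard's retention time. Coelution large enough to mimic an extra 10 mg/g is implausible in cells this rich in astaxanthin.

Could the signal be hidden instead? Pigment in unbroken cysts or uncleaved esters would be missing from the free peak. To create the whole difference, one strain would have to give a third lower recovery than the other. That is unlikely with thorough milling and hydrolysis, and it would show as red pellets or substantial late ester peaks.

I also wonder about the standards fading, since that would inflate the calculated contents. Dilute astaxanthin can deteriorate during long storage, but a few days in darkness at −20°C should cause little loss. Even a 10% loss would raise both means by the same factor and leave their ratio intact. The bracketing injections would also reveal drift during the run.

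That leaves the size of the difference. With four cultures per strain and standard deviations of 2, its standard error is about 1.4 mg/g. This gives t of about 7.1 on six degrees of freedom, with p around 0.0004.

I would conclude that the second strain contains about 50% more all-E-astaxanthin under these growth and harvest conditions, a difference of 10 mg/g with a 95% confidence interval of roughly 6.5 to 13.5. Those figures cover free and esterified all-E pigment together, expressed as free astaxanthin.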